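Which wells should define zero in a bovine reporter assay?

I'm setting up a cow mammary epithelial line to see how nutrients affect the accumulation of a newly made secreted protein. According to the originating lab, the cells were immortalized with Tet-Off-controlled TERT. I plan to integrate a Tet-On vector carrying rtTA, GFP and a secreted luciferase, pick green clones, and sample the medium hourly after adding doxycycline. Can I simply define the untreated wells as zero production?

Only after you have shown that they make very little luciferase. A Tet-On vector can run without doxycycline in cells immortalized with Tet-Off. The known example is the human granulosa line HGrC1, so treat it as a risk in your bovine cells and test before cloning. The suspected cause is the host's tTA, which occupies the same operators as rtTA when no drug is present. Picking fluorescent colonies may also collect leaky integrants.

If this happens in your line, subtracting the untreated signal or scaling it to one will conceal ongoing production. You would be timing a process that had already begun.

I would do the following.

1. Transfect a trial batch with your vector and divide it between wells with and without doxycycline. Use tetracycline-free serum and include untransfected wells.

2. After two days, replace the medium, keeping each treatment the same, and collect for a fixed interval. Compare luminescence per cell across all three groups. Pay most attention to how far the untreated wells sit above background and how close they come to the treated wells.

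3. Separately, transfect parental cells with a Tet reporter that has no rtTA, plus a distinguishable constitutive marker. Grow them for 48 hours in that same serum, with and without about 1 μg/mL doxycycline. High output that drops with doxycycline indicates tTA. Output that stays up suggests leak. Low output in both, when the marker confirms good transfection, weighs against tTA.

If your vector has a low baseline and induces strongly, go on to clones and check each one, since integration site may change its behavior. Untreated wells are valid off controls for those that pass.

If the baseline is high, it won't suit an assay that needs a starting time. Screen for tight clones if the separate reporter shows no tTA activity. Otherwise, try a tTA-free mammary line or a cumate-controlled vector, and confirm that it is off before testing nutrients.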